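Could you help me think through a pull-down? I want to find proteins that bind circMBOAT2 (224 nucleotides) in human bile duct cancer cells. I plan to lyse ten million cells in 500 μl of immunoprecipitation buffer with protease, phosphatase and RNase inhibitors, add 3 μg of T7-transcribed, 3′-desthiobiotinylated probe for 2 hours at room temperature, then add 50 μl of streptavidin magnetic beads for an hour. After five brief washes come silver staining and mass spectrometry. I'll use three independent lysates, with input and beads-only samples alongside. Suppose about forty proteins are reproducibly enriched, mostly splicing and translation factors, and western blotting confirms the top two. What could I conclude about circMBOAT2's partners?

I'll start with what the bait is. T7 transcription and 3′ labelling give a linear RNA, which I take to be the sense sequence. If it runs from one end of the circularised exons to the other, it lacks the back-splice junction, has two free ends and may fold differently from the circle. Its sequence also occurs in linear MBOAT2 transcripts. Proteins that need the junction or circular fold would therefore stay in the supernatant, while those recognising the shared sequence could be captured.

Next, the probe enters the lysate. Three micrograms is roughly 40 pmol, or 80 nM, which is over two million copies per lysed cell and far above any plausible endogenous level. Lysis also mixes compartments, so this naked RNA meets abundant RNA-binding proteins that the circle might never encounter. Many bind almost any RNA at this concentration, bringing their partners and associated RNAs along, and brief washes will leave much of that attached.

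Would the controls remove them? Beads alone reveal proteins that stick to the matrix, but general RNA binders need the probe and so will score as enriched, reproducibly, in all three lysates. This background could easily account for most of forty hits, and splicing and translation factors are exactly what I would expect it to contain. Western blotting confirms their identity and recovery, but says nothing more about specificity.

I would conclude only that these proteins associate, directly or indirectly, with this linear RNA in lysate. Many are probably general RNA binders, and none is yet an established circMBOAT2 partner. I would repeat the experiment with equimolar, equally labelled scrambled or unrelated RNA of the same length, ideally using circularised, internally labelled baits. I would then test the survivors in crosslinked cells by junction-directed antisense capture, with circle knockdown as a control, and by reciprocal immunoprecipitation with junction-spanning RT-qPCR.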